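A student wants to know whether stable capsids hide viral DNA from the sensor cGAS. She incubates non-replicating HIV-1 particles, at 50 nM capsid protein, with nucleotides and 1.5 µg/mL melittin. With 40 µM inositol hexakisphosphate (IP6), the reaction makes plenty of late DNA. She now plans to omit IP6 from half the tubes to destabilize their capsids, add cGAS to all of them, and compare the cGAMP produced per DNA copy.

**1. What must she establish before that comparison can answer her question?**

She must show that omitting IP6 actually destabilizes her cores. Abundant DNA proves that nucleotides enter, but IP6 dependence can require more melittin than synthesis does. At her particle input, doses below about 2.5 µg/mL can give late DNA without added IP6, possibly because leftover membrane protects the core. Both sets of tubes could therefore contain stable capsids, and similar cGAMP values would wrongly suggest that stability has no bearing on sensing.

**2. How should she choose her conditions?**

She should hold particles and buffer constant and test 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6, alongside controls lacking melittin or dNTPs. After 16 hours at 37°C, she measures early and late DNA and divides late copies with IP6 by late copies without it. A denominator at the no-dNTP background makes that ratio a lower bound.

She then picks a dose where the ratio has reached a high plateau and the supplemented yield is strong. A sensible first candidate is 10 µg/mL. Because melittin above about 25 µg/mL can inhibit the cGAS stage, she should also test cGAS on naked DNA with and without her chosen dose.

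**3. What if late DNA still forms without IP6?**

She first confirms that it requires dNTPs, which excludes plasmid carryover, and then raises melittin. A selective fall in the tubes lacking IP6 points to insufficient membrane disruption. Only after these checks should she consider unusually stable capsids. Evidence for the low-dose effect is limited and qualitative, and the membrane explanation is unproven, so her own titration should decide the dose.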